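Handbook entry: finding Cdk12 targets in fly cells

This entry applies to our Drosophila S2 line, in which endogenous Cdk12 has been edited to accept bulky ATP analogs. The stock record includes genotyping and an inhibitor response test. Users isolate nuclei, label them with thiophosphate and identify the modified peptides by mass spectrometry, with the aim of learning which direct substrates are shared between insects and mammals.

The only functional test on record is inhibition, which leaves labeling strength unknown. Endogenous kinase can label too sparsely to reveal even known substrates, so steps 1 and 2 matter most. Omit them only if the stock already gives strong, specific labeling and recovers known targets.

1. Express additional tagged Cdk12-AS in the edited line, because more enzyme can yield severalfold more sites.
2. Verify the increase by immunoblot, and confirm by immunoprecipitation that it binds cyclin K, which it needs for activity.
3. Grow at least two replicates, each providing about 1 mg of nuclear protein. To define background, include wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.
4. Swell cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mm MgCl₂ and protease inhibitors. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash three times to remove cytoplasm.
5. Resuspend in 2 mL of that buffer containing 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S. Leave out ATP and GTP, which could compete. Rotate for two hours at 30°C and pellet. Treat these as starting conditions, since their individual importance is unknown.
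6. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester, comparing controls, the unsupplemented stock and overexpressing cells. The benefit is not established in flies, so look for a clear specific increase before mass spectrometry.
7. Retain sites found in every replicate and no negative control, to exclude sporadic and background hits.
8. Look for known substrates as a sensitivity check. For polymerase II, search noncanonical repeats, as consensus repeats lack trypsin sites.
9. Compare hits with phosphoproteomics after inhibition at native kinase levels, because excess enzyme may label inappropriate proteins. Also inhibit any redundant kinase that could mask responses.
10. Confirm key hits with purified enzyme. Never call a target mammal-specific merely because it went undetected here.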